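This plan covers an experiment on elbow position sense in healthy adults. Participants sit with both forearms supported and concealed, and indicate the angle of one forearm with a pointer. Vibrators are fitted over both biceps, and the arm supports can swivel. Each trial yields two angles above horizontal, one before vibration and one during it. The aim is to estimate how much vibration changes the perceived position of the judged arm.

Trials will not be pooled, because judging a single arm does not exclude input from its partner. When the forearms are parallel, adding vibration of the other biceps removes roughly a fifth of the illusion. Turning that forearm outward nearly abolishes this loss.

The judged arm will always be vibrated. The factors will be other-arm vibration (on or off) and other-arm posture (parallel or turned out 90° at equal elevation), with three or more randomised trials per combination and baseline recovery between trials.

For each participant and posture, we will calculate two quantities:

Illusion = baseline angle − vibrated angle.

Reduction = mean one-arm illusion − mean two-arm illusion.

The primary test will be the posture-by-vibration interaction in a repeated-measures analysis, with a larger reduction predicted for parallel arms. Pilot variability in these paired differences will set the sample needed to detect 2°, a provisional target given the narrow evidence.

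Participants will also judge the other arm while it is vibrated in each posture. Similar illusions would suggest that rotation changes how its signal is used without weakening the stimulus.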